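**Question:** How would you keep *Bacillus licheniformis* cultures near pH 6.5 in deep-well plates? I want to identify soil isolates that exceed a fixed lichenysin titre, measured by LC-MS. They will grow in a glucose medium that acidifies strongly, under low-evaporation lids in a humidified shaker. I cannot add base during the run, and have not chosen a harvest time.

**Best answer:** People will warn you about edge wells drying, but your lids and humidity address that. More important, you will need a great deal of buffer, and at such doses a supposed bystander's minor chemistry becomes significant. Molar ascorbate, meant only to feed electrons to a hydrogen-producing dye, can stop it working by dissolving its active clumps, probably through ion exchange.

Your bystander would naturally be MES, given its pKa. If it lowers output, good isolates will miss your threshold.

That is unproven for lichenysin, but 100 mM MES can cost *B. subtilis* about five-sixths of the mycosubtilin it makes in MOPS. Start with 100 mM MOPS alone and live with somewhat looser pH control. Adopt MES only if a few isolates perform equally in both at the same starting pH. Harvest replicate wells twice daily for three days or more, as some lipopeptides surge after 48 hours and others fade.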